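Binders selected by phage display against a target with a homologue in the blocker can bind the purified homologue about as tightly as the target, despite depletion against that blocker and panning in it. If you trust depletion and use only bovine serum albumin (BSA) as a control, these clones look selective.

This is known for lysozyme binders built on the oligomer-prone L35Ae 10X scaffold, panned in milk and tested against immobilised, calcium-depleted α-lactalbumin. One clone can bind both about equally, while another cross-reacts but clearly prefers lysozyme. Why they survive selection is unknown. Other milk components may mask α-lactalbumin during selection. Alternatively, oligomeric clones may barely recognise its native form, yet stick to a densely immobilised, partly unfolded preparation. Monomeric binders or calcium-loaded α-lactalbumin might behave differently.

In general, depletion removes only some binders, and only those recognising the forms presented. With any similar selection, include the homologue by default, even when blocker-only ELISA background is low. Background isn't an established predictor of cross-reactivity.

1. Identify the target's closest relatives in your blockers and intended samples, and obtain them in the form your binder will meet. For lysozyme panned in milk, include bovine α-lactalbumin and note its calcium state.
2. Test each lead clone against target, purified homologue and BSA side by side. For surface plasmon resonance with roughly micromolar binders, flow 0.078–10 µM binder over each immobilised protein. For the cost of one extra ligand, this reveals cross-reactivity that BSA misses, though it does not remove it.
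3. Run the unselected parent scaffold against the same panel at up to 10 µM to see whether binding was inherited.
4. Compare target and homologue affinities for every lead, since clones from one selection can differ widely.

If your conclusion hangs on selectivity, run a competition ELISA on target-coated wells with homologue-free blocker. Pre-incubate subsaturating binder with buffer, soluble target, BSA or native homologue titrated to about 100 µM. Competition by homologue but not BSA confirms cross-reactivity. Competition by target alone supports selectivity. If even target fails, suspect binding to plastic or adsorbed protein.

Milk blocking and depletion remain reasonable. Ordinary blocker-only and sample-relevant controls suffice when the blocker contains neither the target epitope nor a relative. You can also skip the homologue if the binder will only meet purified target in defined buffer and you claim no selectivity.

Otherwise, keep clones that discriminate well enough against the form of the homologue in your samples. If none does, first try changing blocker and counter-selecting with purified homologue, then measure again before proceeding.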